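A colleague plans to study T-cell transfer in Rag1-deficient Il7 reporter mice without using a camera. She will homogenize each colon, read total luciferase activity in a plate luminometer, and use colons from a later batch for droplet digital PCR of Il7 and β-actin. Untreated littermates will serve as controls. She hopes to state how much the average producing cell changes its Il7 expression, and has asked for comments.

The instruments are suitable, but the luminometer still yields a total, and digital counts divided by β-actin still yield a ratio. With imaging and qPCR, transfer lowers light and modestly lifts Il7/β-actin as the colon wall thins. She should anticipate the same risk here. Since laboratories disagree on the outcome, she needs to verify it in her colony.

The main revision is to use one batch at one time point. She should weigh each colon, reserve matching pieces for RNA and histology, and assay the remainder, recording its share of the whole. Two more validated references will show whether a rise occurs only against β-actin, in which case she should drop it. Sections should supply wall thickness from six to eight areas and Ki67 fractions from five to six crypts.

Lower activity would probably reflect lost producing epithelium, but these sections won't count producers or prove that link. I recommend going ahead with activity, relative mRNA and epithelial measurements as separate outcomes, and removing the per-cell claim until she has measured sorted producers.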